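Preparing a material does not stop it reacting. Beetles fed certain plant defence compounds excrete a metabolite bearing an amino group. During purification, it spontaneously converts to a hydroxy form, so the analyst may credit an enzyme with a change that happened on the bench.

Similarly, semen collected from sole loses motility within minutes if left undiluted, probably because contaminating urine activates the sperm early. Drawing it straight into storage solution limits the loss. In both cases, the measurement partly records the wait.

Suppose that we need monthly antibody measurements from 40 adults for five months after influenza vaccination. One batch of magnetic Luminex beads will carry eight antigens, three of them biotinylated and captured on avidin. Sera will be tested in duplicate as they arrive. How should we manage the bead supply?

Here the waiting material is the attached antigen. Over weeks at 4°C, less stable antigens, especially biotinylated ones, give drifting signals, probably because the protein changes. The analogies cannot supply the direction. In practice some fall and others rise, imitating waning or boosted immunity and defeating any plate-wide correction.

As with the semen, protection should begin at once, but here it comes from freezing, since the beads tolerate one freeze-thaw without glycerol. Suspend them in PBS, pH 7.4, with 0.1% BSA, 0.02% Tween-20 and 0.05% azide, and immediately freeze single-run aliquots at −80°C. Check a thawed set against refrigerated beads after 24 hours. Thereafter, thaw one set per run, include freshly thawed control serum, and never refreeze.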